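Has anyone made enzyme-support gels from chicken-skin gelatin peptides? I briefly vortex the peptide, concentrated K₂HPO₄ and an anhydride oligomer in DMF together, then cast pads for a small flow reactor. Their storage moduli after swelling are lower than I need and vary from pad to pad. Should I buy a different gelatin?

Storage modulus reflects how uniform the mixture was when cross-linking began. Concentrated phosphate can precipitate gelatin peptides, and oligomer added at the same time locks in that unevenness, weakening the pads.

Before changing gelatin, mix just the peptide and the full phosphate dose thoroughly for at least 30 s, until perfectly clear. Then add the oligomer, vortex for 5 s and cast promptly. Putting phosphate in last would leave precipitate dissolving mid-reaction. This is not established for every gelatin, so confirm that yours clears and compare pads made both ways.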